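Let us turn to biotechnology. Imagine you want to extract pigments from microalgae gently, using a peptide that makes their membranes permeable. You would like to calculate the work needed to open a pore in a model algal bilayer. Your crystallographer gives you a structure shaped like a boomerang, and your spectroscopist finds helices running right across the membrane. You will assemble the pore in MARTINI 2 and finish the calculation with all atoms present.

Which colleague should decide your topology? Listen to the spectroscopist, who looked at the peptide in a membrane, and label it helix from the first residue to the last.

I know that copying the boomerang feels more honest. But MARTINI 2 takes secondary structure as an instruction, and where you write "turn," the helical restraints disappear. Now your peptide can close like a penknife and slide into the pore folded, where it is a poor prop. Reopening can take microseconds, and your atomistic windows last about fifty nanoseconds. You get a beautifully steady curve that may be tens of kilojoules per mole too high. Start it straight, and it can still develop a gentle bend when you restore the atoms.

Would I ever keep the hinge? Yes, if experiments showed a sharp bend inside the pore. And be cautious, because the evidence is slim and other groups have had mixed outcomes. Count your folded and spanning peptides before and after backmapping. If you can afford it, prepare the hinged version too, and report each separately.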